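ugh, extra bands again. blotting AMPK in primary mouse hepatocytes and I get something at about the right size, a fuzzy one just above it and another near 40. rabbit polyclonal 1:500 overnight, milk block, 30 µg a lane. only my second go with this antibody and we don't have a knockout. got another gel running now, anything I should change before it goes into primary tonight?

Yes, dilute the primary to 1:1,000 or 1:2,000, since too much polyclonal is the likeliest cause.

1. Block in milk for an hour, then incubate at 4°C in 5% BSA/TBST, unless the datasheet says otherwise. Wash three times for ten minutes.
2. If you have a spare lane, cut it off and omit the primary. Any bands there come from the secondary.

AMPKα runs near 62 kDa. The fuzzy band could be albumin, especially if it matches a heavy Ponceau band, so wash the cells well next prep. The 40 kDa band is probably cross-reactivity or a fragment, so use fresh protease inhibitors too.

Extras that fade while 62 holds are probably nonspecific. If they persist, confirm your band with a monoclonal or siRNA against both α isoforms.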